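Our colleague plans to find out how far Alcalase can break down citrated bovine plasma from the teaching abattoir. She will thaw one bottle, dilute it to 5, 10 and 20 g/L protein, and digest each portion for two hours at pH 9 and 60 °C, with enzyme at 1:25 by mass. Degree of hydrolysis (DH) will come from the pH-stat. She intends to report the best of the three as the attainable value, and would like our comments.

Diluting and taking the best run is customary, but it understates what this plasma can reach. Even at 5 g/L, untreated plasma gives about a third less measured DH than dialysed plasma, and agreement with the 10 g/L run only makes it look like a ceiling. Since she has no untreated process to imitate, she should first dialyse against distilled water (14 kDa cellulose), changing it until conductivity is below 1 µS/cm. That brings all three loadings to nearly 20%. We recommend dialysing, remeasuring protein, and basing every dilution and dose on the new figure.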